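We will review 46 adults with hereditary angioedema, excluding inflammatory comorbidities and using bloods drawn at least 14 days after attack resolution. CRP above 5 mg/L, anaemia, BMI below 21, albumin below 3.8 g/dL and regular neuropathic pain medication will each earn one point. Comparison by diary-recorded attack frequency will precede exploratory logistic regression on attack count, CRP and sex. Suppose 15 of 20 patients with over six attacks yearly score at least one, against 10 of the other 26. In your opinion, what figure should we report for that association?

The first thing I'd check is whether CRP's double role could manufacture the association. It contributes to the score, so a regression predicting that score from CRP is partly circular: everyone above 5 mg/L is positive by definition. That can inflate or destabilise the CRP coefficient and distort the adjusted attack coefficient. Your two groups, however, are defined by diaries, and CRP plays no part in assigning them. The circularity therefore contributes nothing to the comparison of 15 in 20 with 10 in 26.

I also wondered whether patients with frequent attacks would simply have more residual CRP from their last episode. With a half-life of about 19 hours, 14 days allows well over ten half-lives, so even a substantial rise should have cleared.

I would report the unadjusted result: 75% of patients with over six attacks yearly scored at least one, against 38.5% of the others, giving a prevalence ratio of 1.95 (approximate 95% confidence interval 1.1 to 3.4) and an absolute difference of about 37 percentage points. The corresponding odds ratio is 4.8 (approximately 1.3 to 17), but because the outcome is common, describe the finding as about twice as prevalent. It is an association with your composite score, so show the five components by group to make clear what drives it. Keep the regression exploratory, and if the score is its outcome, drop CRP from either the predictors or the score before interpreting an adjusted figure.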